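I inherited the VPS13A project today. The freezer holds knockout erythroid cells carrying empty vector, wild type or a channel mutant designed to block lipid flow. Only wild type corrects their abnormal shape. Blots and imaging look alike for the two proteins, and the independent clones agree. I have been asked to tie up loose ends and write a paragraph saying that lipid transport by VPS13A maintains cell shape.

What else could these substitutions have broken? A bridge has to grip two membranes, and my images could look normal if it gripped only one. More clones would simply repeat that ambiguity. Even a bulk transfer assay would leave it open, because a poor tether also moves less lipid. There is thin, purely in vitro evidence of this problem in ATG2A mutants, which is enough to make me check ours.

I will search the project records for tethering measurements on this very construct. Failing that, I need both proteins purified, membranes on beads and fluorescent liposomes for them to catch. I will dilute the proteins well below saturation and run a protein-free blank. Transfer comes next, keeping lipid composition, vesicle size and partners the same.

If the mutant catches liposomes normally but cannot move lipid, I can write the requested paragraph. For now, my draft will say, "These residues are needed beyond localisation. Loss of transport could explain the shape defect, but we cannot exclude weakened tethering." Finding weak tethering would not make transport dispensable either.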